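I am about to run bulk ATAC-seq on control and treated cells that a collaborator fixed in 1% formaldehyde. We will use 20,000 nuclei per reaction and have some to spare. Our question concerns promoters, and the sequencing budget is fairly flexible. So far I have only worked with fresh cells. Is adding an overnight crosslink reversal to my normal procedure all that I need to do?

Plan to raise the 30-minute Tn5 incubation from 37 °C to 55 °C as well. That would weaken promoter signal in your fresh cells, but after fixation it can strengthen it by about half. Expect extra mitochondrial reads and marginally thinner enhancer coverage. Evidence across cell types is sparse, so try your spare nuclei at both settings. Divide the height of the aggregate transcription start site peak by coverage 2 kb away, and weigh that against mitochondrial losses. Reads in peaks alone would conceal the improvement. Use your chosen temperature for both groups.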